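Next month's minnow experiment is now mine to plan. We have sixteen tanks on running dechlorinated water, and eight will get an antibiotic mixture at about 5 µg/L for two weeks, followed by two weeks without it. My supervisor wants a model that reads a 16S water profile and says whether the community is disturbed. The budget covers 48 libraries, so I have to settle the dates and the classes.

What matters most is that "was dosed" and "is disturbed" can part company. Skin may stay altered after washout, but water can resemble controls within a week, plausibly because exchange carries off drug and bacteria. At a dose this low, it may also need two weeks to shift. If I made days 14 and 28 positive automatically, half that class could look normal, and the model would probably learn tank identity and raise false alarms.

1. I'll filter and freeze water on every date I can, and reserve two tanks per group for testing.
2. I'll sequence all tanks from day 14 first, as the likeliest contrast, and then the pre-dose baseline. My last sixteen libraries go to day 21 to check fading. Day 7 would be the choice if early warning mattered more.
3. Controls and baselines are undisturbed. Treated day 14 becomes disturbed once confirmed. Day 21 is provisionally "no detectable disturbance", and any day 7 samples would be uncertain. Exposure history is stored separately.
4. Within each date, using only training tanks at equal read depth, I'll run PERMANOVA on Bray–Curtis dissimilarities, permuting whole tanks. The controls must be from the same day because they drift too.
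5. I'll compare treated-to-control distances with control-to-control and baseline distances. Washout turns positive only if an excess remains, and ambiguous sets are left out.
6. I'll read R², the treatment sum of squares over the total, alongside p. Chance averages 1/(n−1), about 0.09 for twelve tanks.
7. After training, I'll see whether the reserved treated tanks score higher at day 14 and lower again at day 21.

Support for these timings is limited, and weak statistical power may explain some apparent fading, so my own distances decide. Even control-like water won't tell me that the minnows have recovered.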